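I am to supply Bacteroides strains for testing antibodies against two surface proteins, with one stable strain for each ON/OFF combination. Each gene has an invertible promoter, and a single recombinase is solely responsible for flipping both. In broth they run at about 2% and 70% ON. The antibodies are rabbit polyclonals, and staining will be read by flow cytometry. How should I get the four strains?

Drift during staining experiments needn't worry me, since deleting the only enzyme that flips these sites will hold them still.

But I would be drawing my strains from a lopsided population. Stopping a switch leaves it where it was, so a collection of frozen cells mostly repeats the commonest settings. Assuming independence, my rarest combination is 0.6%, which means about 500 independent deletants for a 95% chance. A modest screen could leave me with no positive control for the first antibody.

So I'll make one deletant, unlock it and lock it again. Recombinase supplied from a plasmid can remove the wild type's bias, perhaps because more enzyme is made. I'll clone the gene with a working promoter into a replicating shuttle vector, since it has to leave later, and grow under selection until PCR shows plenty of both orientations at each site. Then I'll passage several cultures without antibiotic, patch for sensitive colonies, confirm plasmid loss and type about 30, extending the screen if a combination is missing.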